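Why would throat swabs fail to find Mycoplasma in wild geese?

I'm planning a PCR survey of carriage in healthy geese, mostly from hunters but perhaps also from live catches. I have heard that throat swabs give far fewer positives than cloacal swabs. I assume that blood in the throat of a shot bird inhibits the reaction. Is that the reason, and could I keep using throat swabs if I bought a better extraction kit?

The difference is real and large, but I would not count on a kit to remove it. In apparently healthy greater white-fronted and taiga bean geese sampled after hunting, the same genus PCR finds most birds positive at the cloaca and hardly any at the throat. A throat survey makes a common organism seem rare.

The reason is less firmly established than the effect. The best bet is that these mycoplasmas mostly inhabit the cloaca and reproductive tract, in which case cleaner throat extracts would still contain little to amplify. Inhibitors might contribute, as might a poor yield of material from a shot bird's throat, but I doubt that they could account for the entire difference. An internal amplification control will flag inhibition, although passing it does not show that you swabbed a useful site.

For hunted birds of those two species, do the following.

1. Take one cloacal swab per goose into its own tube. A throat swab as well will gain you few carriers, if any.
2. Extract the DNA and screen it with a genus-specific 16S rRNA PCR, including an extraction blank and positive and negative controls.
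3. Divide the positive birds by the number tested and call this detected carriage, as some carriers may be missed wherever you swab.

I would be less confident of the cloaca's advantage in greylags, and it need not carry over to live birds or to other species, regions or seasons. For any of those, start differently.

1. Swab both sites in the first 15–20 birds, keeping the swabs separate.
2. Test them with the same PCR and controls.
3. Tally the birds positive at the cloaca alone and at the throat alone.
4. Move to cloacal swabs only if they find carriers and the throat supplies few or no extra ones. If not, stay with both.

So put the kit money into cloacal swabs for your hunted white-fronts and taiga bean geese, and into paired swabs for the first birds of any other group.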